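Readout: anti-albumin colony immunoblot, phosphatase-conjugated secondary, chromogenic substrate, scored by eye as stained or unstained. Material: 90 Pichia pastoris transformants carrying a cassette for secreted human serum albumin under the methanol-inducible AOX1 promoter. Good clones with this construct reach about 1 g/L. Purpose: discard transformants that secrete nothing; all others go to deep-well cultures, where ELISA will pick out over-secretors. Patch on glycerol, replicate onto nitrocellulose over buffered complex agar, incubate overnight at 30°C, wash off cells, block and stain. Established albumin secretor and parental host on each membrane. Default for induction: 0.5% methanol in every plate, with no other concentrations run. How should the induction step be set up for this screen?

The induction step need only make secretors visibly different from nonsecretors. It would fail if a useful clone remained unstained, since that clone would be lost, whereas a false positive costs only one deep well.

Insufficient induction is the first possibility. Methanol at 0.5% is ample to induce AOX1 in both fast and slow methanol-utilizing strains. Glycerol represses the promoter, but replication transfers little of it, and growing cells will consume that residue. Serious evaporation or an inadequately induced plate would be exposed by the established secretor on the same membrane.

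A weaker clone might still be missed while that control stains. However, good clones reach about 1 g/L, or 1 µg per microliter. Liquid titer does not translate directly to an overnight patch, but even a hundredth of that concentration in one microliter supplies 10 ng, captured directly beneath the cells and within reach of phosphatase detection. A clone too weak to stain is therefore an implausible over-secretor.

Abundant albumin may instead saturate the stain, making moderate and excellent producers look alike. Lower methanol concentrations could be useful if the blot had to rank them. Here both are simply retained and the ELISA does the ranking, so saturation changes no decision.

Finally, staining might occur without secretion. The parental host reveals antibody cross-reaction, endogenous phosphatase and medium background. Albumin released by lysed cells could let an occasional nonsecretor through, but its low supernatant titer would eliminate it at the next stage.

A methanol series would thus be unlikely to change which useful clones advance. Induce overnight at 30°C with 0.5% methanol in every plate, as planned.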